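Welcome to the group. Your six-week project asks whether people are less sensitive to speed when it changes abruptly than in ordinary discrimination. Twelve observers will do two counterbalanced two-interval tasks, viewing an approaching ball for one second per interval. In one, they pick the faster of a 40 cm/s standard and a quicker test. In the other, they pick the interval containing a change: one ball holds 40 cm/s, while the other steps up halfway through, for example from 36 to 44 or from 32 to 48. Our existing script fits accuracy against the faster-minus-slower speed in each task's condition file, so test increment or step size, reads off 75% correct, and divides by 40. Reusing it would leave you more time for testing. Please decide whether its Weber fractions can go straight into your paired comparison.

The script divides by 40 in both tasks, which is reasonable because the stepping ball averages 40 cm/s. Using its starting speed instead would alter the fraction by only 11% for the 36 to 44 step. The 75% criterion also transfers, since both tasks have two intervals and 50% chance performance, and counterbalancing deals with practice.

The numerator is more troublesome. A listed difference of 8 cm/s means 48 against 40 for a full second in ordinary discrimination. In the change task, it means 36 against 40 for half a second and 44 against 40 for the other half. An observer who ignored the transition and chose the ball that finished faster would have only 4 cm/s to work with. If that observer needed, say, 4 cm/s in either task, the script would return Weber fractions of 0.10 and 0.20. Identical speed sensitivity would look like a twofold deficit, in exactly the predicted direction.

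Using both halves does not necessarily remove the problem. Suppose each half second yields a speed estimate with independent noise σ. Averaging the halves and comparing intervals gives noise σ, whereas subtracting the halves and comparing intervals gives 2σ, so the threshold again doubles. That calculation assumes precision improves throughout the second. If it saturates early, the factor is nearer 1.4, and noise shared within an interval or a dedicated response to the transient could lower it further. Simply halving the step would therefore impose a strategy that has not been established.

These estimates also omit distance. With duration fixed, the faster test travels farther, while the stepping and constant balls both cover 40 cm. This could give ordinary discrimination a further advantage. More testing would only measure any such bias more precisely.

The fractions should not go straight into the paired comparison as measures of speed sensitivity. That conclusion is firm, although the observers' actual strategy is unknown. Keep the fitting code, but report change thresholds both as the full step and as the half step from 40, and claim a specific cost of abrupt change only if the deficit survives on the half-step scale. Before testing, jitter starting position and duration so that distance is an unreliable cue.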